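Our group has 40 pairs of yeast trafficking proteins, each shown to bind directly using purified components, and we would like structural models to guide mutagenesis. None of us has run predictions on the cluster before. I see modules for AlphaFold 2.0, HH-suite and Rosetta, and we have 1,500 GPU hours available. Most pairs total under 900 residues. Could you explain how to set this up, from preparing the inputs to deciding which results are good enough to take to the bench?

I'd use AlphaFold-Multimer, which your 2.0 module predates. Ask your administrators for LocalColabFold or AlphaFold 2.3. Your budget is ample, as pairs this size typically take around an hour or less on a modern GPU.

1. Collect sequences from SGD or UniProt, matching the constructs that bound in vitro. For ColabFold, make one FASTA per pair, with the two sequences separated by a colon. Include extra copies for known oligomers.
2. Generate paired and unpaired alignments before requesting GPUs. ColabFold's public MMseqs2 server handles 40 pairs easily, using `colabfold_batch --msa-only` from a node with internet access.
3. Pilot two or three pairs, including one with a known structure, to check memory and timing. A 40 GB GPU is comfortable for 900 residues.
4. Submit a job array using alphafold2_multimer_v3, all five models, three seeds and up to 20 recycles. Even with these extra seeds, expect a few hundred GPU hours at most.
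5. Rank by ipTM, the interface confidence score. Above 0.8 is strong, 0.6 to 0.8 deserves inspection, and lower is doubtful. Take forward models with interface pLDDT above 70, predicted aligned error between the contacting regions below about 10 Å, and the same interface across most runs. Be careful with coiled coils such as SNAREs, which can look confident in the wrong register.
6. Retry weak pairs as domains or overlapping fragments with more seeds. Disordered tails depress ipTM, and trimming often reveals short binding motifs. Some real pairs will still fail.
7. Choose three to five conserved interface residues per partner, favouring hydrophobic contacts and salt bridges. Rosetta alanine scanning can help prioritise them. Test charge reversals or bulky substitutions in your binding assay, alongside a surface mutation away from the interface, and confirm that the mutants still fold.

If you cannot install anything, the FoldDock protocol uses AlphaFold 2.0 with HH-suite alignments and ranks by pDockQ, though it is generally less accurate. On that route, also run Rosetta FastRelax with coordinate constraints, then InterfaceAnalyzer, and favour strongly negative interface energies. Wrong 2.0 models often barely touch, so for transient pairs with unpaired alignments, energy can identify correct poses better than confidence does. This doesn't hold everywhere, so compare both scores on a few similar complexes of known structure first.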